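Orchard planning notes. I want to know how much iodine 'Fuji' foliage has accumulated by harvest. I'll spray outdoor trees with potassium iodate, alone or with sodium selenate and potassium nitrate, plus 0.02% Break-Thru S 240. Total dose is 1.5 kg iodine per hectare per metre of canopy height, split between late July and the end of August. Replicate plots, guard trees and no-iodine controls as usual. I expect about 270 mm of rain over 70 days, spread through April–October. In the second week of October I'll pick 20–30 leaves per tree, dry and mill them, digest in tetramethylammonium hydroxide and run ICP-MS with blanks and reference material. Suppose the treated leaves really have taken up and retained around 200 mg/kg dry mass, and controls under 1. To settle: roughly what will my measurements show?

Your method has no washing step, and ICP-MS cannot distinguish iodine inside a leaf from dried spray on it, so it is worth considering how much deposit will survive until October. To inflate your result by a quarter, it would have to contribute 50 mg/kg. Just after spraying at this dose, it could easily exceed that.

However, you are sampling about six weeks after the last application. If the season's rain is spread reasonably evenly, that interval brings roughly 50 mm over a dozen or so wet days, plus dew, and the July deposit gets more. Potassium iodate is water-soluble, and Break-Thru S 240 promotes spreading and penetration without forming a persistent sticker film. Repeated wetting should therefore remove most loose salt. Sheltered leaves and hairy undersides may keep a little, but probably not much beside 200 mg/kg. Only an unusually dry September would make me compare rinsed and unrinsed leaves.

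Iodine could also be lost during preparation, but ordinary gentle drying should retain most of it. Alkaline extraction in tetramethylammonium hydroxide avoids the volatilisation associated with acid digestion, and your reference material will reveal any substantial shortfall in extraction.

You should measure roughly 200 mg iodine per kg dry mass in treated leaves and around 1 mg/kg or less in controls, a difference of about 200-fold or more. You can reasonably read that as the iodine the foliage has accumulated and retained by harvest.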